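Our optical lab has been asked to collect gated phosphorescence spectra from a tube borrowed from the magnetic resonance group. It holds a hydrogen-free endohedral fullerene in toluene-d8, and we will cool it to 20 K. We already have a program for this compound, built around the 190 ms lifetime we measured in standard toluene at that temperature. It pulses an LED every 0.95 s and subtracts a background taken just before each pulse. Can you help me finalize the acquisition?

The borrowed tube contains deuterated solvent, whereas your program was timed for a protonated glass. With total decay near 5 s⁻¹, removing a matrix contribution of around 1 s⁻¹ can appreciably prolong the triplet, even for an emitter without hydrogens. That applies however you detect it. Your background gate would then catch extra phosphorescence and subtract it as though it were dark signal.

1. Assume for now a lifetime 1.3 to 1.4 times longer, up to about 270 ms. This is a rough guide from sparse evidence.

2. Measure the actual decay in this tube, pulsing every 3 s and recording for at least 1.5 s. Take the background with excitation blocked, after the emission has died away.

3. Fit the slow decay and set the period to at least τ ln(1/r), where r is the acceptable surviving fraction. For 270 ms and 1%, allow 1.25 s.

4. Double the period and confirm that the emission per pulse and fitted lifetime hold steady.

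Report the result as a lifetime in toluene-d8, and compare it with EPR values from that same glass.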